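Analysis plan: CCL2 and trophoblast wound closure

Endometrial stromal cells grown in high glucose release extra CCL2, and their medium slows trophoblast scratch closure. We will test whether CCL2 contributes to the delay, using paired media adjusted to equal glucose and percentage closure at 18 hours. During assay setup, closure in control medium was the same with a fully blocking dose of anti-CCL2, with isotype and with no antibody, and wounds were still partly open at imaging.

We will use one saturating antibody dose. Such a dose can mask rescue when cells depend on the normal level of a factor, because blockade then replaces an excess with a deficiency. Here, full blockade leaves control closure unchanged, so there is no need to search for a partial dose.

Both media will receive antibody or matched isotype across independent batches. We will report rescue, with its confidence interval, as (treated with antibody − treated with isotype)/(control with isotype − treated with isotype). A precise estimate near zero will count against CCL2 alone explaining the delay.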